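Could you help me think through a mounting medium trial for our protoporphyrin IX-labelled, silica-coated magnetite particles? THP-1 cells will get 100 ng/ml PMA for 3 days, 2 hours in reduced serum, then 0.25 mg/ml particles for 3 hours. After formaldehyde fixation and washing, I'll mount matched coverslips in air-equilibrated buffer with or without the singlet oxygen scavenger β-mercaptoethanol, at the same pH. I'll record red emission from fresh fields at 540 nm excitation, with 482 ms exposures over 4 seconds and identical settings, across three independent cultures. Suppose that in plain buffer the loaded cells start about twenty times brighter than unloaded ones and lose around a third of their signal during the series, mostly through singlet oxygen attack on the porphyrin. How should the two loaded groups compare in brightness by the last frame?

Illuminated protoporphyrin IX transfers energy to dissolved oxygen, and the resulting singlet oxygen attacks the porphyrin. Since that causes most of your fading, a scavenger that intercepts some of it should slow the loss. β-mercaptoethanol is small and enters fixed cells readily, although the degree of protection will depend on its concentration and on how well it competes with attack right at the particle.

Might the thiol instead make the cells look brighter by raising their autofluorescence? Set the initial loaded signal to 100, so that cellular background contributes about 5. In plain buffer, the total falls to roughly 67. Even doubling the background would add only about 5 units, against up to 33 that protection could preserve, and there is little reason to expect a thiol to cause a severalfold rise in red autofluorescence at 540 nm excitation. A background increase would also be present from the first frame, whereas protection opens a gap as exposure accumulates. Autofluorescence is therefore too small to change the comparison.

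The two loaded groups should start at similar brightness, and the β-mercaptoethanol group should be brighter by the last frame because it has bleached less. Expect plain buffer to retain about two thirds of its starting signal and the scavenger group to retain more, probably with some fading still visible. As a rough guide, halving the loss would make it 25% brighter, while complete protection sets a ceiling of about 50% brighter.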